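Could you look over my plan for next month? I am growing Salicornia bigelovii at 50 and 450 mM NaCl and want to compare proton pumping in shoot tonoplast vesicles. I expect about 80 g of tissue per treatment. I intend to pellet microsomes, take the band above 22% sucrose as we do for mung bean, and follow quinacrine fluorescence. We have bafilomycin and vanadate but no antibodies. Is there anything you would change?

I would change where you collect. Your cushion has a density of about 1.09 g/mL, whereas tonoplast from these shoots is estimated to settle at 1.11–1.13 g/mL, around 26–31% (w/w) sucrose. Most would end up beneath your band. The estimate rests on protein markers, without tests of pumping, so establish both position and activity yourself.

1. Determine sap osmolality for each treatment and add sucrose to the homogenization buffer to match. Fix the EDTA and magnesium concentrations, because ribosome retention shifts endoplasmic reticulum deeper.
2. Run each treatment's microsomes through its own continuous 20–45% sucrose gradient for about 14 hours at 100,000 × g and 4°C.
3. Divide each gradient into twelve equal fractions. Convert the refractometer's weight percentage, w, to g/mL at 20°C using 0.998 + 0.0038w + 0.000017w².
4. Assay bafilomycin-sensitive ATPase for tonoplast, vanadate-sensitive ATPase for plasma membrane and chlorophyll for thylakoids. Denser fractions risk more contamination, so add cytochrome c oxidase for mitochondria and antimycin-insensitive NADH–cytochrome c reductase for endoplasmic reticulum.
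5. Work out how much of the total tonoplast activity each fraction contains. Activity per milligram alone can favor a clean fraction with very little in it.
6. Pool the peaks, or make two layers that closely bracket them and recover the material at their boundary.

If calibration has to wait, put 24% over 34% sucrose and spin for two to three hours at 100,000 × g. Take the band between those layers, but save the top band and pellet until you have assayed all three, since this pairing is unvalidated.

Keep carbonate washes and urea out of the preparation, as they leave vesicles open and pumps inactive. Before comparing treatments, show that bafilomycin blocks quinacrine quenching and that ammonium reverses an established quench.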